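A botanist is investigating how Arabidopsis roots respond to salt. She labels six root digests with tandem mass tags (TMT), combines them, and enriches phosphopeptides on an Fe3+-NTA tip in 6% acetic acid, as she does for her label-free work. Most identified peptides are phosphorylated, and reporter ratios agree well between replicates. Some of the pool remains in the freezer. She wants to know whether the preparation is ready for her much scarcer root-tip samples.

Data like these come only from peptides that the tip retained and released. Anything that ran through during loading went unmeasured.

**1. Do her results show efficient capture?**

No. TMT-labeled phosphopeptides can escape both Fe3+-NTA and TiO2 under conditions suited to unlabeled ones. The retained fraction can still be pure, and ratios survive because all six channels are lost together.

**2. What should she change?**

She should equilibrate and load her Fe3+-NTA tips in aqueous 0.5% acetic acid, at about pH 3, without acetonitrile. The harsh wash, 1% trifluoroacetic acid in 80% acetonitrile, belongs after binding. Support for this comes from human digests, so she should divide her leftover pool between the two loading buffers and compare phosphopeptide counts, specificity and shared precursor areas.

**3. How can she tell how much she recovers?**

She should dry and desalt each tip's flow-through and washes, then enrich them again in the mild buffer. With a peptide's first-eluate area E and second-eluate area F, recovery is approximately E/(E+F). This runs high because material that never binds goes uncounted.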